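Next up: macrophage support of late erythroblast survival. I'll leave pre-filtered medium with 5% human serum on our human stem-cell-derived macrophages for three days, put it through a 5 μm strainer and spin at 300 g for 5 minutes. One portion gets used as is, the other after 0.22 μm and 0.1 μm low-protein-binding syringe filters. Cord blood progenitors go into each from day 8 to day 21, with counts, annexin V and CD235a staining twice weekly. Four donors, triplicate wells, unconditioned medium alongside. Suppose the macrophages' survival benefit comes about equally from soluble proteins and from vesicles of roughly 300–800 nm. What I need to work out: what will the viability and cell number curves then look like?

The strainer and 300 g spin remove cells but leave vesicles and proteins. Could vesicles also slip through the filters? Small exosomes could, but the active ones here are three to eight times the final pore rating. With gentle pressure, any passing fragments should contribute little, while soluble proteins pass almost entirely. Filtered medium therefore keeps about half the benefit.

The curves should start together and separate as CD235a-positive cells mature, probably most clearly in the final week. Annexin V positivity will rise fastest in unconditioned medium. Survival differences compound, so counts need not fall exactly midway. By day 21, viability and cell number should be highest in unfiltered conditioned medium, intermediate in filtered and lowest in unconditioned.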